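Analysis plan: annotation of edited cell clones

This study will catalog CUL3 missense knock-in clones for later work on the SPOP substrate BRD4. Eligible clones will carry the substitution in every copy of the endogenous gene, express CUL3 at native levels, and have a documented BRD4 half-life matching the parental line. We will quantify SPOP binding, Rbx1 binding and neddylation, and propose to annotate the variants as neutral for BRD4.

A neutral annotation is unsafe when it rests on assembly and neddylation alone, since CUL3 E358Q retains both in cultured cells and still fails to reduce EWS–FLI1. Here, eligibility already requires normal BRD4 turnover at native cullin levels, with no wild-type copy available to compensate. Any limiting fault in substrate capture or ubiquitin transfer would have slowed that turnover. No further substrate experiments are therefore scheduled. We will summarize the three routine measurements relative to parental cells and annotate eligible variants as neutral for BRD4.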